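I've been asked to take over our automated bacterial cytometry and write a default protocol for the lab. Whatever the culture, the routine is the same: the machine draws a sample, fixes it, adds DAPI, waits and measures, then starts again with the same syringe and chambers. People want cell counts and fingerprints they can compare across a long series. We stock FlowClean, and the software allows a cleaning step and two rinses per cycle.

The setting that matters most is cleaner strength. My default will be one part FlowClean to 99 parts ultrapure water, pumped over every sample-contacting surface as far as the cytometer, with ultrapure water for both rinses.

Someone will ask why we don't use it as supplied. I'll explain that neat cleaner leaves about as many cells behind as water, and that at either 100% or 10% it can change the next fingerprint. Lingering protease and detergent are the suspected reason.

I also need to set expectations. Even this wash lets around 1–4% carry forward, so an acceptance limit of 0.1% would be unworkable. Faint populations following abundant ones deserve suspicion.

Experience with the recipe covers few organisms, and some benefit very little. For each new species, I'll require roughly ten culture-then-water pairs, fully stained, with each blank's concentration expressed as a percentage of the culture before it. Users must also overlay their plots on hand-prepared and water-washed controls. We'll use the most dilute wash that gets close to minimum carryover without shifts beyond replicate scatter.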